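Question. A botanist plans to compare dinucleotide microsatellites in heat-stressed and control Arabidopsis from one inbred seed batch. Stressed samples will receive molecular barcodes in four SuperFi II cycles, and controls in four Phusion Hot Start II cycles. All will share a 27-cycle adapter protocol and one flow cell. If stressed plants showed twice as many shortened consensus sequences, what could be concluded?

Model answer. Inherited differences in repeat length are an unlikely explanation, because both groups come from one inbred batch.

However, the treatment changes together with the means of making the first copies. Tools with matching specifications may differ in errors those specifications don't cover, and an error present from the beginning can win a consensus vote. Here slippage during barcoding mimics a shortened plant allele, so a difference between enzymes could be credited to heat.

No effect of heat is established. On a tetranucleotide panel, SuperFi II gives about double Phusion's stutter, although both have proofreading and a DNA-binding domain. The barcoding choice there outweighs the adapter choice, and the ratio persists after consensus. The gap is unexplained, so for plant dinucleotides it is only a suspicion. The botanist should split one control DNA between the two barcoding enzymes, keep the adapter enzyme fixed, and compare shortened fractions per locus before and after consensus. Both groups should then be prepared with a single lot of whichever stutters less.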